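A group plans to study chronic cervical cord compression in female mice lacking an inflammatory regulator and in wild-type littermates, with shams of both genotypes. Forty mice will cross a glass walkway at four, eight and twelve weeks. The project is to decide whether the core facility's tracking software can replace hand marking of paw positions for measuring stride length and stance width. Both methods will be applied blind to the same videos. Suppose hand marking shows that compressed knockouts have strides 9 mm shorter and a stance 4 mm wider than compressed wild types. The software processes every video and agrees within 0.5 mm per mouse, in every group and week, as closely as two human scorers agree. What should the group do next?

The question here is whether two ways of measuring the same videos are interchangeable. In the supposed result, they differ by no more than 0.5 mm per mouse, against group differences of 9 mm and 4 mm. Even if the errors ran in opposite directions in the two groups, they would shift a comparison by at most 1 mm, leaving both findings intact.

Still, software identifies paws from patterns of pixels, and other things can make similar patterns. A mouse with cord compression may drag its toes, lower its belly or leave urine on the glass. A weakly loaded paw may barely show. Those errors would be troublesome because they should concentrate in the most impaired animals, where they could create or hide a genotype effect.

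But that is just where the comparison has been made. Agreement holds in every group and week, including the compressed knockouts. It holds for individual mice, so a good overall average is not concealing badly measured animals. Every video was processed, so the difficult cases were not quietly dropped. Blinding also makes it unlikely that the scorers were steered towards the software's answers.

Could both methods be wrong together? A calibration error in the camera would affect both, and shorter strides might partly reflect slower walking or smaller bodies. Those points bear on what the gait difference means biologically, but keeping hand marking would solve none of them. Likewise, agreement on these two measures says little about swing time or paw pressure, but nobody is proposing to replace those measurements.

That leaves the size of the remaining disagreement. It matches the disagreement between two people, so switching to the software should cost about as much accuracy as changing scorers. Another validation cohort would use more animals with little prospect of changing the choice.

The group should adopt the software for stride length and stance width in this model and stop routine hand marking. Its one precaution should be to keep the software version, settings and recording arrangement fixed at those it validated. On the results described, I am highly confident in that decision.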